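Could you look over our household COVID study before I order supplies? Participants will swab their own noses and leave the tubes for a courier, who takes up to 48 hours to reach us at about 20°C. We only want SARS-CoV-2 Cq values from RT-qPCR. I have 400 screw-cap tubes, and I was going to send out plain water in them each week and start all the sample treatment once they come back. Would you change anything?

Yes, send the tubes out with proteinase K already in the water, at 0.4 mg/mL in 1 mL. Otherwise, nasal RNases get two days to attack your target. The diluted enzyme keeps for about two weeks unrefrigerated, and RNA collected into it should last three days.

Warm returned tubes unopened at 37°C and then 75°C, for 30 minutes each, before extracting. Handle them as infectious until you have validated that heating. The stability evidence is slim, so first try your courier conditions with spiked nasal fluid and paired participant swabs.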